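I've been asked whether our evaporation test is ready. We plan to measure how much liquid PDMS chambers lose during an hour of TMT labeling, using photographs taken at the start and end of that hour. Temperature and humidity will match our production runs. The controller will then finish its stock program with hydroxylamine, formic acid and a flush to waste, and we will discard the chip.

The obvious objection is that test conditions could misrepresent real drying, but temperature and humidity are matched.

What catches my eye is tube chemistry running inside another material, where compatibility can't be assumed. In PDMS, that quencher followed by that acid can cause bubbles and dark channels, for reasons still unproven. If I were recovering peptides, I could lose sample, and would use an hour's Tris quench.

Could it distort this measurement, though? It would have to happen before the last photograph, and both pictures are taken before any hydroxylamine enters. Nothing is collected or reused afterward.

I'll approve the plan unchanged, take the two photographs, and let the stock program finish.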